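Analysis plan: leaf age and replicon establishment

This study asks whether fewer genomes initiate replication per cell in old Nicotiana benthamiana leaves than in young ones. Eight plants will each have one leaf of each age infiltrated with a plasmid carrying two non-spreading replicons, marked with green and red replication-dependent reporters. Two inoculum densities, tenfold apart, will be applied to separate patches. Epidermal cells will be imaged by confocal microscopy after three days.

Founder number and colour share will be estimated jointly. Physical linkage does not make two replicons equally likely to establish, so fewer double-positive cells in old leaves could reflect either fewer founders or more uneven shares. Fixing the share at one half would confuse these explanations and could halve an estimate.

For each patch, we will record green-only (G), red-only (R) and dual (B) cells. The colour means will be λg = ln(1 + B/R) and λr = ln(1 + B/G), giving a total λ = λg + λr and a green share p = λg/λ. Shares will be free to differ among patches.

The primary outcome will be the within-plant difference in λ between ages at each density, with intervals from resampling whole plants. We will also tabulate p and λ/(1 − exp(−λ)), the mean per fluorescent cell. Patches missing a single-colour class will be reported as having no finite upper bound.

Non-replicating reporters and agreement between densities will be used to assess delivery. All estimates are averages over detectable lineages and assume independent Poisson founders.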